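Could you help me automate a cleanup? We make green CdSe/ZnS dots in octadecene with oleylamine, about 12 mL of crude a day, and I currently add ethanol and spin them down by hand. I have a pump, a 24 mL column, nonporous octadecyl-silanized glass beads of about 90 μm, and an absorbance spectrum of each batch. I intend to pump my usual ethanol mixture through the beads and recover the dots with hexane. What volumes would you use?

Change the loading solvent to methanol first. Ethanol precipitates your dots, but those agglomerates do not stick to beads on their own. Methanol leaves the oil as a separate liquid, which coats the hydrophobic glass and holds the dots there.

Confirm this by shaking crude, beads and methanol under ultraviolet light. You want glowing beads without loose flocs or floating droplets. Then pack the column, inject a dye pulse, and record VE, the volume that elutes 99.5% of its integrated signal.

1. Condition with methanol, and feed 2 mL of crude together with methanol at up to 10 mL/min. Keep the glow within three quarters of the bed.
2. Wash with about 2 VE of methanol.
3. Only now use ethanol, about 0.5 VE. It extracts oil and ligands more strongly, so shorten this wash if dots emerge.
4. Elute with hexane, collecting the fluorescent fraction.

Divide product absorbance times volume by feed absorbance times volume, using dilution-corrected first-exciton peaks. Expect roughly 80% recovery, but check your own, since evidence across formulations is lacking.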